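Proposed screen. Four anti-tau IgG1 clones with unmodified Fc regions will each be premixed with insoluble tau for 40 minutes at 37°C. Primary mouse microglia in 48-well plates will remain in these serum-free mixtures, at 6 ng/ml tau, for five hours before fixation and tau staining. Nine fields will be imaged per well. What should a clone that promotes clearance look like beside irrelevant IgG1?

Reviewer's comments. Supply continues right up to fixation, and so does breakdown. Under those conditions a modest pool can conceal a large flow. Bacteria living in host cells can rebuild their walls rapidly with no change in total wall label, because retained probe goes in as fast as label comes out.

Here the tau bath is the reservoir, and the antibodies can alter the exit as well as the entrance. Fcγ receptor engagement probably hastens lysosomal destruction, so picking bright wells risks keeping the poorest clearers.

Expect an effective clone to be dimmer, at roughly 0.3–0.7 of control. With receptor binding prevented, expect about double control.

1. Test each clone at 0.01–10 µg/ml in three preparations.
2. Calculate R as tau spot area per viable cell divided by the isotype value, and rank by 1 − R.
3. Because dimness could also mean masking or blocked entry, retest hits with up to about 3 µg/ml anti-CD16/CD32, added 1.5 hours earlier, looking for a rebound, and measure tau loss from the medium.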